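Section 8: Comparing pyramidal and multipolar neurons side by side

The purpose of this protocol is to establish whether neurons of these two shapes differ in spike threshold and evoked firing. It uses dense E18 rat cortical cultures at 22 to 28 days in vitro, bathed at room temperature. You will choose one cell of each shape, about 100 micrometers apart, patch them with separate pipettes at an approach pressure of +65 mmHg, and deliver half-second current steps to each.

The essential rule is to wait 10 minutes after the latest seal. In these cultures, pipette outflow and indentation mechanically trigger a calcium plateau that begins before contact and travels hundreds of micrometers. It reaches roughly a third of neighbors, with wide variation. A minute or two later, their thresholds are about 2 mV lower and those that spike repetitively fire faster. Recording at once therefore mixes the effect of patching into your comparison.

1. Fill both pipettes with your normal internal solution. Substituting bath solution gives no protection, because the plateau does not require high potassium.
2. Approach the first cell, indent it, release pressure and seal with weak suction. Write down the time. Even a flawless seal counts, since the plateau needs no membrane rupture.
3. Seal the second cell in the same way and restart the timer. The first cell lies within range of this approach, however settled it was.
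4. Exclude any cell with membrane injury or premature break-in, because damage compromises its measurements. If you seal a replacement, restart the timer again.
5. Wait 10 minutes. Neighbors return to about baseline with a wait of 5 to 10 minutes, and we use the upper end because the shortest adequate wait is unsettled.
6. Keep the full wait even when input resistance is stable. It shows no clear change in affected cells, so it cannot tell you they are ready.
7. Keep it also if you lower the approach pressure. The evidence that this shrinks the plateau is thin, and its effect on excitability and seal success is unsettled.
8. Watch the last-sealed cell for drifting activity, since recovery from a cell's own seal is uncharacterized. The same wait is the first remedy to try.
9. When the timer reaches 10 minutes, run the current steps in both cells and save the seal times with the sweeps.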